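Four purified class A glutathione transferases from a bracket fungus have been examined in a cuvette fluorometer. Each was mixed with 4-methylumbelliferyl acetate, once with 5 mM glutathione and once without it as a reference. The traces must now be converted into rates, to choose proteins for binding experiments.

Each slope sums background and enzymatic cleavage. Without glutathione, r₀ = b₀ + v₀; with it, r₁ = b₁ + v₁. Subtracting the reference gives (v₁ − v₀) + (b₁ − b₀), which misrepresents activity: these enzymes can work slowly alone, and glutathione itself cleaves the ester.

Measure each b in a matching enzyme-free cuvette and calculate v = r − b separately, using about 2 µM protein for an hour. Glutathione accelerates some isoforms and silences others, so either rate, if clearly positive, establishes activity. Detect binding through inhibition of v₀. Few fungi have been examined, so check that a mock purification is inactive.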